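A pipette sealing onto a cultured neuron sets off a calcium wave that reaches some of its neighbours. For several minutes those cells fire more readily, so a prompt recording overstates their natural excitability.

T cells from the mouse brain's outer membrane reportedly survive chemical stimulation poorly if the tissue is digested first, possibly because digestion leaves them fragile. The survivors may then give a distorted picture. In each case, gaining access to cells appears to change them.

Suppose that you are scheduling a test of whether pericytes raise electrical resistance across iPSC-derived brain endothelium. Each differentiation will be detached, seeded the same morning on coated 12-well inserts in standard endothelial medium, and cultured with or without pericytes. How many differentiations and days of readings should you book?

Every replicate here starts with a disturbance, and repetition cannot average away a response that the procedure always provokes. Detachment corresponds to the seal or the digest, and resistance to firing or survival. Expect monocultures to reach as little as half their attainable value. Pericytes make up that deficit, so extra replicates would only increase your confidence in a false claim of barrier induction. Unlike the neurons, these monolayers cannot simply be left to settle, because they decline over the following days. Protect them at plating, then replicate.

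1. Seed all filters from one pool containing the ROCK inhibitor Y-27632 at 10 µM, even though the cells were never frozen.
2. At 24 hours, replace the medium in both compartments without inhibitor, then start co-culture.
3. Book at least three independent differentiations, with duplicate filters per condition.
4. Read daily for a week, crediting pericytes only with gains above a high, stable monoculture.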